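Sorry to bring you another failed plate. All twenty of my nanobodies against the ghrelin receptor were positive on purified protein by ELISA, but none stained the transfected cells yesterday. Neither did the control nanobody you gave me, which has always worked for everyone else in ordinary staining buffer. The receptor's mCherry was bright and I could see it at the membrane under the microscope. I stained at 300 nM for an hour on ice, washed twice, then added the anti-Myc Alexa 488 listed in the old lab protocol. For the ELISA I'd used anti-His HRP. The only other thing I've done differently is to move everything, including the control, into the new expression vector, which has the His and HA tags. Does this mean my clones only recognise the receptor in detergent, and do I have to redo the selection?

No, this doesn't show that your clones are detergent-specific, and I wouldn't redo the selection. Almost certainly the anti-Myc had nothing to bind, because your new vector has His and HA tags and the protocol was presumably written for a Myc vector. That explains why the anti-His ELISA worked and why even the trusted control failed. It's an easy thing to inherit from an old protocol.

Here is how I'd repeat it:

1. Check the vector map to confirm that there is no Myc tag and that HA is in frame.

2. Use a fluorescent anti-HA, in Alexa 488 or 647 so it separates well from mCherry, at the supplier's dilution (often 1:200 to 1:500) for 30 minutes on ice. If the receptor itself carries HA, use fluorescent anti-His, provided it has no exposed His tag. Unlabelled anti-HA with a fluorescent secondary also works.

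3. Keep your 300 nM, hour on ice and two washes, which are all sensible. Start with the control and two or three clones if cells or antibody are scarce.

4. Include untransfected cells, detection antibody alone and a viability dye. Compare mCherry-positive and negative cells within each well, as real binding should rise with receptor expression.

If the control is still blank, run it beside an aliquot from the old vector, detected with anti-Myc. If only the old one stains, check the new construct's sequence and blot for its tag, since terminal tags can be clipped. If neither stains, check the cytometer settings and confirm surface expression with an antibody to an extracellular tag, because mCherry near the membrane doesn't prove the receptor is exposed.

Once the control works, don't be surprised if some clones stay negative, as selections on purified receptor often yield binders to the cytoplasmic face. Retest those at 1 µM, on fixed cells with 0.1% saponin, and on live cells kept in any ligand used during purification or selection (even if it was washed out), since some outside binders may need it in the pocket. I'd only suspect detergent dependence for clones that fail all of those.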